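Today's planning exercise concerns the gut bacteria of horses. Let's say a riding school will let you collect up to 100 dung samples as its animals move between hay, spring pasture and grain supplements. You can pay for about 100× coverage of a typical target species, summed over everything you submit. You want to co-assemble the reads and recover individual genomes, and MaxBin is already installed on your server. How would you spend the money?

For MaxBin, try 10–20 samples from contrasting diets first, which buys you 5–10× each. Sending all 100 leaves only 1×, and in simulated communities MaxBin, CONCOCT and MetaBAT all lose ground as a fixed budget is shared more widely.

Assemble together, but measure coverage sample by sample. In mouse gut, doing so is worth roughly a third more high-quality bins than pooling.

Adding samples at undiminished depth is another matter. Under those conditions, the newer binners VAMB and SemiBin2 peak at around 20 human gut samples. On your budget, every addition takes reads from the rest.

If you need all 100, turn to MetaGen, a multinomial mixture of raw counts whose accuracy climbs as the reads are spread out. Write x_ij for the reads that sample j contributes to contig i. Take the top 10–30% of contigs by read count and cluster them hierarchically on cosine distance into K starting bins. Now alternate two moves. First, find each contig's memberships, q_ik ∝ π_k ∏_j a_kj^x_ij. Second, refresh the bin weights, π_k ∝ Σ_i q_ik, and each bin's sample proportions, a_kj ∝ Σ_i q_ik x_ij. Scale each set to sum to one. Once the values settle, give every contig to its highest-membership bin. Repeat for several K and minimize BIC = −2 log L + K(P+1) log N, where L is the likelihood, P counts samples and N counts contigs. Expect incomplete separation of strains, and trouble with species whose abundances move in lockstep.

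You will hear different results from different labs, so rehearse before you pay. Generate a horse-like community with believable variation, and deal your 100× into 5, 10, 20, 40, 80 and 100 samples under a few random seeds. Judge MaxBin and MetaGen by precision, recall and adjusted Rand index. Unless the rehearsal favours something else, submit 15 samples, five from each diet.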